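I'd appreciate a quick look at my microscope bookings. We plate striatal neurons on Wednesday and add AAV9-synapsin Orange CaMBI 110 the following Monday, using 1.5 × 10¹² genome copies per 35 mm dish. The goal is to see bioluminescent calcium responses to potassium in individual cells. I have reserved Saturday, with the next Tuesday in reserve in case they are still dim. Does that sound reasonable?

Your Saturday slot falls five days after a heavy dose of Orange CaMBI 110 virus, when the sensor may already be extensively aggregated. Neurons containing these puncta remain fluorescent, but produce little luminescence and ignore stimulation. Tuesday is unlikely to rescue them. I would change the plan as follows.

1. Move the main session to Friday, day 4.
2. Keep Tuesday for a separate culture transduced four days beforehand.
3. From Thursday, score puncta daily at high magnification. The timing has only qualitative support, so your counts should decide.
4. Go ahead when labeling is smooth and a spare dish gives measurable light that increases at roughly 30 mM final potassium.
5. If light is scarce, examine fluorescence before postponing. Faint, smooth cells may benefit from one more day, whereas speckled cells mean restarting with earlier imaging or less virus.
6. Record with 100 µM furimazine, a high-aperture 40× lens, 2×2 binning, 2-second frames and no emission filter.
7. Mark speckled cells for exclusion before analyzing traces, and report their share.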